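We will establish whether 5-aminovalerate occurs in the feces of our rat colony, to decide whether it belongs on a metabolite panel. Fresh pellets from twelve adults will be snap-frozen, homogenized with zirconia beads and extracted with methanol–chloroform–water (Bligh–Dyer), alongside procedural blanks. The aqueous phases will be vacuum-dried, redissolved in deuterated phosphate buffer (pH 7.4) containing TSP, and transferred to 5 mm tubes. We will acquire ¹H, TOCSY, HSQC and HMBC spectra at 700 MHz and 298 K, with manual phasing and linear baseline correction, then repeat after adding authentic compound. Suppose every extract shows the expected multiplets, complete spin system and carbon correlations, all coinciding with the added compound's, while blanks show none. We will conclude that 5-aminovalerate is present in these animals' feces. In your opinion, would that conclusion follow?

There are two ways we could be fooled here: the preparation could create 5-aminovalerate, or something else could imitate its signals. Starting with creation, gut bacteria can make it from proline or lysine, and they could keep working after defecation. Fresh collection, snap-freezing and solvent extraction leave little opportunity, however. Brief warming during bead beating might shift the concentration, but it is unlikely to generate the entire signal in every animal, and we are claiming only presence.

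Could the solvents make it? The obvious chemical precursor is its lactam, 2-piperidone, but opening that ring generally requires an enzyme or strong acid or base with heat. Methanol, chloroform, vacuum drying and neutral phosphate supply no such conditions. Zirconia might adsorb some carboxylate, aged chloroform might react with some amine, and drying might encourage slight cyclization. All of these would remove analyte, so they cannot explain a positive result. The clean blanks argue against reagent contamination, and the first spectra are recorded before the standard is added.

In the tube, deuterium replaces the exchangeable amine protons, but the four methylene groups remain visible. TSP can bind residual protein, and salts or pH can move resonances, but the authentic compound experiences the same environment. Phasing and linear baseline correction can alter integrals, yet cannot build a connected set of cross-peaks.

That leaves mistaken identity. Lysine, cadaverine, putrescine and short-chain fatty acids overlap individual proton signals, so a single multiplet would be weak evidence. Here TOCSY connects the whole chain, HSQC identifies the attached carbons, and HMBC links it to the carboxyl carbon. Those neighbors cannot reproduce that pattern, while the lactam or a conjugate would differ near the modified end and fail to coincide with the spike.

Given the stated results, I am highly confident that the conclusion follows, with little risk of misidentification or formation during preparation. We should go ahead as planned and conclude that 5-aminovalerate is present in the feces of these animals.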